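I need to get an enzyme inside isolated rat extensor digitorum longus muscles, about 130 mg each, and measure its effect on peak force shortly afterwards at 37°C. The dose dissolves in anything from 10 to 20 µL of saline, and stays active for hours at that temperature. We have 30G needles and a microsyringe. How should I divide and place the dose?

Loss of enzyme activity needn't concern you over so short an experiment. The real choice is how much track to make through something you then need to pull hard. Wherever tension is carried by long strands, every extra stretch of track may ruin more of them, however little room the tool takes up.

Spreading your dose over many long passes would probably disable many obliquely running fibers, leaving a weakness that you might take for the enzyme's action.

In this muscle, just two lengthwise 30G passes sacrifice about 30% of maximal specific force. They do so without fluid, and 10 µL of saline per pass adds no measurable penalty. So economise on passes. Try a single 10 µL pass and check coverage, adding a second only if necessary. One should cost less, but measure that with untreated, needle-only and saline muscles, equally handled and tested at 100–200 Hz, where the damage shows. Then hold the path constant and compare enzyme with saline.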